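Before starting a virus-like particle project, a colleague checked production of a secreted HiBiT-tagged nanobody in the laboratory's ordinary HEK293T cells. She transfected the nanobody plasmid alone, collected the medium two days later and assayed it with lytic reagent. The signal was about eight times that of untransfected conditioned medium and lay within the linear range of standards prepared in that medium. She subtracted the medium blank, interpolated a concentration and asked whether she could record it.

Record the concentration as calculated. A conditioned medium blank falls short when samples contain MMLV/VSV-G particles, which can generate lytic HiBiT signal without a tag. Weak readings from those samples must be compared with matched untagged particles. Here, the cells received only the nanobody plasmid, with no Gag-Pol or VSV-G, so that source of background is absent. Untransfected conditioned medium is an appropriate blank, the standards share the sample's matrix, and the reading is in the linear range. Her subtraction and interpolation stand.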